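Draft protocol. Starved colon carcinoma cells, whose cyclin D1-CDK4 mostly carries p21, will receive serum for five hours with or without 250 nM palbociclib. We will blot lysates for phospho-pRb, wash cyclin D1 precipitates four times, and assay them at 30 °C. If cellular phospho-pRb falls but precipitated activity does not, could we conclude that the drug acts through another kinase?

Comments. This compares an enzyme inside cells with a washed selection of its complexes. Such measurements can disagree without any second target, because inhibitors dissociate and treatment can reshape what is selected.

Here the beads should lose palbociclib and will accept CDK4 with or without p21, so you would be claiming an off-target effect without grounds.

Your supposed result is the expected one. Cyclin D1 precipitates retain activity and T172 phosphorylation, while both fall in p21 precipitates, probably because the active complexes are p21-free after treatment. Amend as follows:

1. Establish inhibition from phospho-T826 over total pRb.
2. Precipitate cyclin D1, cyclin D3 and p21 separately from each lysate.
3. Report CDK4 recovery, phosphorylated fraction and activity per CDK4 for each.
4. Deplete p21, then precipitate cyclin D1 from the supernatant, which should retain the treated cells' active kinase.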